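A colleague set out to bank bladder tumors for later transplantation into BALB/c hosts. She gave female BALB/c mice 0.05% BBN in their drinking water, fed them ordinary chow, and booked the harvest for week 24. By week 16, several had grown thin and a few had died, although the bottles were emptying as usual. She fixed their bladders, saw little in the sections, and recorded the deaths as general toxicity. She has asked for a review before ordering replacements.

These mice most likely had invasive urothelial carcinoma of the renal pelvis or ureter, which bladder sections cannot reveal. On this regimen, expect it in nearly nine of ten evaluable BALB/c females by weeks 17–20, and bladder cancer in a fifth or fewer. Deaths before week 20 are common, so replacements would probably fare no better.

She should take both kidneys, both whole ureters, and the bladder from every remaining animal, including any found dead. The pelves and ureters need sectioning however healthy they look, and both sides matter because tumors often affect just one. Invasion in the thin mice, together with normal measured drinking, would support this explanation. Otherwise, she should seek another cause.

She should also move the harvest to about week 17 and, in future cohorts, track weight, hunching, and hematuria from the first month. For a bladder tumor bank, C57BL/6 males are better donors, with hosts changed to match. The evidence on site and timing is limited, and diet can shift the site, so she should pilot with her own supplier and chow.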